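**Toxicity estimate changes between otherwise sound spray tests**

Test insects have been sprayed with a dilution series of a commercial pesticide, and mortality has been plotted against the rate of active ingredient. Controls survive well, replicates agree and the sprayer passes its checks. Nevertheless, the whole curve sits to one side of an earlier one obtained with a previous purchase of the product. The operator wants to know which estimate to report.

Check the strength of both packs before blaming the insects. A departure from labelled content multiplies all doses by one factor, so weak stock understates toxicity and strong stock inflates it. Reweighing and recalibrating will reveal neither. Shortfalls of around a quarter and excesses above a third are possible, but this range is tentative and must not be used to adjust results.

1. Assay three representative portions from each pack by validated liquid or gas chromatography with a certified standard. Verify recovery and repeatability, and rerun unexpected values.

2. Provisionally multiply each nominal rate by measured content ÷ labelled content, and see whether the curves converge.

3. Confirm with solutions made to the assayed strength, sampling each for analysis while stirring and loading. Determine deposits from promptly weighed discs before, during and after spraying.

4. Report the estimate based on measured solution concentration (g/L) × measured deposit (L/ha).

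Where no analysis can be arranged, obtain lot-specific certificates if possible, describe the rates as nominal and include a higher treatment in case the product is weak.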